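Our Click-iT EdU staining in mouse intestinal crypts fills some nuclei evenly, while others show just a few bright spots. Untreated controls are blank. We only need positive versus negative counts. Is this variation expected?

Yes, this is expected, and both patterns count as positive. Crypt cells cycle asynchronously, so your pulse catches them at different stages of S phase. Early S cells replicate at many sites throughout the nucleus and look evenly filled, while late S cells replicate compact heterochromatin and show a few bright spots. In mouse nuclei, these often overlap the DAPI-bright chromocenters. Cells that entered or left S phase during the pulse can also be only partly labeled.

Your blank controls support the signal being specific, so there is no need to change the staining. For consistent counts:

- Score a nucleus as positive if it has clear signal above the control background within its DAPI outline, and keep the imaging settings and scoring rule the same across groups.
- If you automate counting, avoid relying on mean nuclear intensity alone, which can miss spotted nuclei. Use the fraction of nuclear area above threshold, and check a few crypts by eye.
- Take a short z-stack if nuclei overlap, so that spots are assigned to the right cell.

Report positives as a fraction of all epithelial nuclei in well-oriented crypts. Around 20 to 30 crypts per mouse is usually enough, with each mouse treated as one replicate.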